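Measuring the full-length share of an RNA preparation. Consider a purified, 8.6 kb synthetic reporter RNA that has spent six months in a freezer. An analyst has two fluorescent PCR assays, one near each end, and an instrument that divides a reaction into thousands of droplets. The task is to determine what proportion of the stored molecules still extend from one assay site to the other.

Partition the RNA before copying it. This one-step RT-ddPCR approach can nearly match electrophoresis, whereas cDNA made beforehand with hexamers or oligo(dT) may lose half the linkage. Correct for chance pairing: linked copies per droplet equal ln[z/(xy)], where x and y are each assay's negative fractions and z is the double-negative fraction. Divide by total 3′ copies per droplet.

Either workflow can exaggerate fragmentation, and laboratories differ inexplicably, so validate with RNA of known integrity. For overlapping cellular transcripts under roughly 3 kb, partition cDNA made with SuperScript IV and one gene-specific 3′ primer.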